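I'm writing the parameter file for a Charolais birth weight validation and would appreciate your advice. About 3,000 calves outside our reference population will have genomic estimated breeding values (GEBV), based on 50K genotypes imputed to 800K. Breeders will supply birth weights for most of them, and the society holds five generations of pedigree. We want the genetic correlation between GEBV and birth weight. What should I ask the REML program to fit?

Ask for six components: an additive and a residual variance for each trait, the additive covariance, and the residual covariance. The last is needed because many calves will have both observations.

The one to protect is the GEBV residual variance. Setting it to almost nothing seems natural for a number computed from markers, but in pedigreed beef cattle with imputed genotypes, as little as about 40% of GEBV variance can be estimated as additive. Other populations come out near 100%, and a free residual shows where yours sits.

Before fitting, remove calves that fail the pedigree match, pre-adjust the weights and drop any calf alone in its contemporary group. Use all five generations for relationships. Give the GEBV a mean and birth weight a contemporary group effect.

Afterwards, take the additive share of GEBV variance as its heritability. Should it be clearly below 1, go through parentage, sample identity, imputation and relatedness before offering a reason.

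Set all six components to be estimated, and request standard errors for both GEBV heritability and the genetic correlation so you can report them together.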